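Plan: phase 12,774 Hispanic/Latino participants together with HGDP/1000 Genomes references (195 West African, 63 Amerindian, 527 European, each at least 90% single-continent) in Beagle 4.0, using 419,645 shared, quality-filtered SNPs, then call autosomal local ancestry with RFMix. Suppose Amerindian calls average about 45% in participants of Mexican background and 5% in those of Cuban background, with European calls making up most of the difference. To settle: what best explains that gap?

RFMix divides phased chromosomes into windows, learns which allele patterns distinguish the reference groups, and assigns ancestry while smoothing across neighbouring windows. Continental differences are large enough, and segments from colonial-era admixture long enough, that roughly 420,000 SNPs give it plenty of information. Averaging across the autosomes and many people reduces random error further.

The Amerindian panel is the smallest, so could its 126 haplotypes miss enough diversity to send Amerindian segments into the European category? Some misassignment is likely, particularly for short segments, and Caribbean Indigenous ancestry has only indirect proxies. But to create this gap, Cubans would need a true fraction near 45%, with almost nine-tenths of it missed, while the same classifier recognised it readily in Mexicans. Indigenous American populations share substantial drift that separates them all from Europeans, and Caribbean peoples were related to mainland South Americans. A different panel might shift the means by roughly a few percentage points, far short of forty.

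The best explanation is a real difference in ancestry, produced by population history. Mexico had large Indigenous populations that, despite severe losses, contributed heavily to later generations. Cuba's smaller Indigenous population collapsed early after colonisation, and heavy Spanish immigration continued into the twentieth century. Participants of Mexican background therefore carry much more Amerindian ancestry on average, and those of Cuban background more European ancestry, with wide individual variation within each group.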